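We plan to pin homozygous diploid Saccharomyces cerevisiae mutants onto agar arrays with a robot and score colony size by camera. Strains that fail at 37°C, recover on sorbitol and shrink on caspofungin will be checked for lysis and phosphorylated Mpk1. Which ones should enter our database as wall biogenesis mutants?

1. Hold the annotation. Retained glycerol causes all these phenotypes in diploid S288c rgc1Δ rgc2Δ, although its frequency as a cause elsewhere is unsettled.
2. Measure intracellular glycerol per A600 in unstressed log-phase YPD cultures, because colony size cannot reveal it. Include wild type and high-glycerol fps1Δ.
3. Follow Zymolyase lysis beside wild type, because that double mutant digests unexpectedly slowly.
4. If glycerol is several-fold high, delete both GPD1 and GPD2 to block synthesis, and retest. Treat a known wall mutant likewise, since it might also recover.
5. If glycerol is normal, pursue wall or signaling defects.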